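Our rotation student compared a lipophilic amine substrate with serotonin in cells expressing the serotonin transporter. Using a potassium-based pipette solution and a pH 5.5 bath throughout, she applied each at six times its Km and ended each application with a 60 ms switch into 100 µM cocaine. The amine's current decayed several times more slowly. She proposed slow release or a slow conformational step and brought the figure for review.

The natural first move is to compare single-exponential rates, and her recordings justify it. That comparison fails when amine stored in the cell escapes during a buffer wash and activates transporters again, even in an acidic bath. Her applications ended directly in saturating cocaine, which occupies returning transporters and prevents that rebinding. The remaining slowness therefore supports her interpretation. She should report both rates with their variation across cells, state the substrate concentrations and ionic conditions, and keep both possible mechanisms in her conclusion.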